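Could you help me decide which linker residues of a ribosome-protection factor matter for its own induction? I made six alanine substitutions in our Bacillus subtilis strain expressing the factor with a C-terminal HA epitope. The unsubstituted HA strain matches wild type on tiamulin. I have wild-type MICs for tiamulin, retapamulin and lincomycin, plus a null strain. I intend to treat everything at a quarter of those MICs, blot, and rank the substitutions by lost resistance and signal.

The usual plan is to clear the tag on one drug and then refer everything to wild type, but that can blame your substitutions for damage done by HA. A tag that is harmless on one pleuromutilin can cost roughly eightfold on another. All six mutants would then look drug-specific, and your dose could stop their growth. How common this is remains unknown, so establish your baseline first.

1. Measure wild-type, unsubstituted HA and null MICs side by side on all three drugs. Cover the null's MIC through twice wild type's in twofold steps. Leave one-step differences unresolved until they recur.

2. Calculate wild type/HA and HA/null for each drug. Report the first as the tag's cost. The second shows how much protection remains for a mutation to remove.

3. Keep the background if it clearly protects against every drug. An eightfold margin over the null can be workable, although it is no validated threshold. Change the tag if the strain is nearly as sensitive as the null, or if your claim requires native activity.

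4. Measure the mutants' MICs alongside the unsubstituted HA strain. Each substitution's effect is the HA strain's MIC divided by the mutant's.

5. Find an induction window for each drug using the HA strain's MIC, with growth curves and blots. For lincomycin, include doses around a few percent of that MIC and extend both ways. Do not assume the other drugs share this window.

6. Blot each mutant beside the HA strain at several doses, including zero, and record growth. An inactive protein can accumulate more than the active one at a low dose yet show no induction at a higher one. Rank from the curves, since a single dose could reverse your conclusion.

7. Before describing the native dose response, measure the transcript in untagged wild type, because HA itself may shift the curve.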